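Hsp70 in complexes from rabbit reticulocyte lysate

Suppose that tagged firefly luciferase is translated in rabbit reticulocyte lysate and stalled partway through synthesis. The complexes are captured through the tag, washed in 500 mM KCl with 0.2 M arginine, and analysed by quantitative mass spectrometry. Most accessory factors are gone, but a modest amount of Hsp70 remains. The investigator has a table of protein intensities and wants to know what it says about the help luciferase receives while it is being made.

The obvious reading is that more Hsp70 once held the chain and that only some survived. Yet washing can create binding sites too. Harsh conditions can strip away the 40S subunit while peptidyl-tRNA stays on the 60S. Protein segments that rested against the 40S may then become flexible and attract Hsp70, so even the entire signal could be unrelated to luciferase. Find where the chaperone sits before interpreting its amount.

1. Identify the particle. Divide each protein's intensity-based absolute quantification (iBAQ) value by the mean for large-subunit proteins to obtain copies per ribosome. Luciferase should be near one. Depleted small-subunit proteins, together with recovery of the free-60S binder eIF6, indicate an exposed interface.

2. Prepare several chain lengths identically, covering unfolded and folded states. Binding to luciferase should generally change as sites emerge and are buried. A flat profile, particularly one resembling that of eIF6, suggests a shared partner such as the ribosome or tag.

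3. Map the contacts, which give the most direct evidence. Exchange into arginine-free HEPES buffer containing 100 mM KCl and magnesium, and crosslink with 1 mM DSBU for one hour at 25 °C. Search the spectra against luciferase, every ribosomal protein and all co-purifying factors.

4. Examine both ends of each link. Links from Hsp70's substrate-binding domain and lid suggest what it is gripping. Distinguish sites near the tunnel exit from interface sites such as the bridge protein eL24.

5. Verify that luciferase crosslinks to something, such as uL29 at the exit. Otherwise, missing Hsp70 links say little.

Report constant occupancy with exclusively ribosomal contacts as probable background. Length dependence with direct luciferase links supports real binding.

The mechanism is inferred from narrow evidence in human complexes, and may not apply if the rabbit ribosomes remain intact 80S particles. Absent links do not prove absent binding, and engagement before washing must be tested with gentler purification.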